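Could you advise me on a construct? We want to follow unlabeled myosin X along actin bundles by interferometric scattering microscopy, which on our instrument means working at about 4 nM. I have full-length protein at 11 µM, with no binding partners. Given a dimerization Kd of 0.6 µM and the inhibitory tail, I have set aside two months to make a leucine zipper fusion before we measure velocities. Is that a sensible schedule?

Try your present protein first. Mount and focus the actin chamber, dilute directly from 11 µM to 4 nM, and load immediately, mixing anew for each recording.

Your stock is mostly dimers, and the low equilibrium fraction at 4 nM applies only once they have dissociated. Neither Kd nor a guessed off-rate establishes when that happens. The tail is no barrier either, since an uninhibited minority is sufficient.

The pairs' lifetime is unknown, so watch how run frequency changes after mixing, and compare with a sample diluted well beforehand.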